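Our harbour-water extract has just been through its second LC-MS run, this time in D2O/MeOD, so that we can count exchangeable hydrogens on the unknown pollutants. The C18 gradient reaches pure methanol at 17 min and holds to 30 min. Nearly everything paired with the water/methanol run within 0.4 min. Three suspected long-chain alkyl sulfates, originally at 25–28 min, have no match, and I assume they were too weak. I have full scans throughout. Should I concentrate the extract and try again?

Search your existing scans first, starting with 17–20 min. Long-tailed surfactants with polar heads that ordinarily elute during the methanol hold can appear up to ten minutes or so earlier in D2O/MeOD, sharpened and crowded near the gradient's end. Your tolerance would reject them however concentrated they were. Reset matching, and any repeat MS/MS, to 15–29 min, which also covers unmoved peaks. Confirm candidates by accurate mass, fragments and consistent homologue shifts. Because this has been seen on just one column type, check yours with an alkyl sulfate standard in both eluents.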